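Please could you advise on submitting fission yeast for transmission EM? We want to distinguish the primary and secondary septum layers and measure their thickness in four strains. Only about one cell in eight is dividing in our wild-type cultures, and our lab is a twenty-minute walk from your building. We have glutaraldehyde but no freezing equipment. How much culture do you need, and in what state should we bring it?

Please bring live, unfixed cultures, 50 ml per strain at an OD600 of about 0.3 to 0.5. The walk is no problem. Keep them in exponential growth for at least eight generations beforehand, and carry them in their medium, in part-filled flasks in an insulated box at growth temperature. Don't pellet or chill them, since stress disturbs division. Agree a time with us first so that processing starts on arrival.

For thickness measurements I'd choose high-pressure freezing and freeze substitution, which minimize distortion. The primary septum should appear as a pale line between two darker secondary layers. Glutaraldehyde followed by potassium permanganate is a good alternative if freezing can't be scheduled or contrast is weak, as it shows walls well at the expense of cytoplasmic detail. Try wild type and your most affected strain first, then process all four identically.

Fix in your own lab only if timing is critical, such as after a temperature shift. In that case, mix the culture in a fume hood with an equal volume of 5% EM-grade glutaraldehyde in 0.1 M phosphate buffer, pH 7.2. Pellet gently after five minutes, resuspend in fresh 2.5% fixative for two hours at room temperature, and bring it cold but unfrozen.

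One dividing cell in eight is normal and workable, because a section contains hundreds of cells. If suitable septa prove scarce, lactose gradient synchronization will enrich them. I'd avoid a cdc25 block, which changes cell size and could alter the septum.

Aim for 20 to 30 septa per strain from each of two or three independent cultures. Measure only central, longitudinal sections with crisp layers, since oblique cuts exaggerate thickness, and score complete and growing septa separately. Check a little of each culture with Calcofluor that morning, and send us the genotypes and growth conditions ahead, mentioning any strains that lyse or need sorbitol.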